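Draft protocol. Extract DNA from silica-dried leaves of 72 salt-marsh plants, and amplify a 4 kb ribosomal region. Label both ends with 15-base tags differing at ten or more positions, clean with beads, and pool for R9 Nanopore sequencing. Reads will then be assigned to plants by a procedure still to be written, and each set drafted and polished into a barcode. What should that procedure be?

Comments. The missing section must say how imperfect an address can be and still get delivered. Leniency raises deliveries, including wrong ones, and wrongly delivered data carry a coherent signal that voting may fail to erase.

Here one marsh species would contribute reads to another's barcode. That probably explains why four edits can yield about 2% consensus error, ten times the level at two, enough to suggest variants that don't exist. The exact penalty may differ in your pipeline, but neither tag spacing nor polishing justifies relaxed matching.

1. Require both tags, allowing two edits each.
2. Sequence until 100 or more reads per plant survive filtering.
3. For plants below the minimum of 30, try three edits. Resequence instead of allowing four.
4. Repeatedly subsample a few deep samples, scoring each consensus against an independent reference. Extend sequencing if accuracy is still improving at your planned depth.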